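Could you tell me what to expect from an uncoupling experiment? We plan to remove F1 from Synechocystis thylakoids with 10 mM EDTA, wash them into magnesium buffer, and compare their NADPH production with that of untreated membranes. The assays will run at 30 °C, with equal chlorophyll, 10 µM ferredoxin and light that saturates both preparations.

My first thought is that you are measuring after an extraction. Such steps can take away fragile components besides their target, so the sample seems to have less than it began with. RNA–DNA hybrids at freshly induced yeast genes, for instance, can go undetected, probably because they fall apart while the DNA is prepared.

EDTA does remove phycobilisomes, the light-harvesting antennae, along with F1. In dim light, this cancels much of the gain from uncoupling. For that to happen, though, the supply of photons has to limit the rate, and your lamp saturates even the treated membranes. Catching more light would make them no faster.

Expect the stripped sample to speed up to the extent that proton backpressure was restraining it. Follow A340 against a dark control, and compare the rates per milligram of chlorophyll as planned.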